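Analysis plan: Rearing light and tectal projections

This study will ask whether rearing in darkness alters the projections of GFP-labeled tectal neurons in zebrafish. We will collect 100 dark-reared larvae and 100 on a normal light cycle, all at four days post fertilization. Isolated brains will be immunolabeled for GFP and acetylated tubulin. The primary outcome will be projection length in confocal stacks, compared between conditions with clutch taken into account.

Because dissecting 200 brains individually would dominate the bench work, we intend to release them in batches. Larvae fixed in trichloroacetic acid can disintegrate after brief collagenase treatment, leaving intact brains in which both markers reveal fine projections.

The proportion recovered is not established and will be estimated first from ten spare larvae. These will be anesthetized, fixed overnight at 4°C in 2% trichloroacetic acid in PBST (PBS with 1% Triton X-100), washed and rocked in 1 mg/mL collagenase in PBS for 10–20 minutes. Repeated PBST washes will end digestion at the onset of breakup, or at 20 minutes. Brains will be collected after gentle swirling, counted and stained together with a few siblings dissected in our standard fixative.

We will try less digestion if brains fragment and more if they remain enclosed. If projections can be traced only in the dissected siblings, the study will use dissection. If recovery, anatomy and labeling are adequate, both rearing groups will undergo batch release, and their intact brains will be traced blind to condition.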